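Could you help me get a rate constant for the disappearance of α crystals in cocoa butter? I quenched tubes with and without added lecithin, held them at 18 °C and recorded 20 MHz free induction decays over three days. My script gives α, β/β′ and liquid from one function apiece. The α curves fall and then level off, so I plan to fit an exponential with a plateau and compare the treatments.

Re-estimate α before fitting rates, since your Gaussian can capture β/β′ signal and create that plateau. Repeat with CPMG echoes following 100 µs of free induction decay. Using non-negative least squares, fit grids of α Gaussians, exp[−½(t/T)²], limited to 11–13 µs; β/β′ terms, exp[−½(Bt)²]·sin(At)/(At), spanning A = 0.145–0.190 rad/µs; and exponentials for additional β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Calibrate B on tempered butter, then fix it. Model α's share of total amplitude. It remains semi-quantitative, so verify any plateau by diffraction.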